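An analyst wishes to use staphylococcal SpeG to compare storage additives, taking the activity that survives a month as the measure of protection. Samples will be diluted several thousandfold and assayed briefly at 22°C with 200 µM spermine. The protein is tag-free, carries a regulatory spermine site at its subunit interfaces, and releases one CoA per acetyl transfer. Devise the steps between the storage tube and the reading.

The design equates low activity with damage, although the assay's substrate is also a ligand that can alter the protein's form. An enzyme of this sort may be intact and yet slow, simply because it has spent the preceding minutes without that ligand. A short assay cannot tell this reversible condition from permanent loss.

In SpeG, polyamine orders an allosteric loop and changes oligomerization, probably readying the enzyme for catalysis. Primed enzyme is about three-quarters saturated at 200 µM spermine. Enzyme diluted without polyamine can require millimolar concentrations and turns over much more slowly. Even well-preserved samples might read close to the blank, and useful additives would be rejected.

The solution is to carry every sample, including the fresh reference, through its dilutions in spermine and to withhold acetyl-CoA until the start. Dilute to 100 µg/mL with 4 mM spermine, then to 40 nM with 0.4 mM. Make a further twentyfold dilution, again with 0.4 mM, which is twice the intended final concentration. Pre-incubate 50 µL portions. No standard time is established, so increase it until both fresh and stored samples give steady rates. Then add 50 µL of 2 mM acetyl-CoA, and quench for DTNB detection when the reference has consumed about 20 µM, which may take only a minute or so.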